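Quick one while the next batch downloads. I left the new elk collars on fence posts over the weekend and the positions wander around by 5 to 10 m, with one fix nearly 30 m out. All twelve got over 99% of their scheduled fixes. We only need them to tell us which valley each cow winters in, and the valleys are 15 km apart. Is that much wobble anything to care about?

No, that's normal GPS performance, and the collars are fine for the job. Scatter of 5 to 10 m is typical, and an occasional 30 m fix comes from poor satellite geometry or a reflected signal. Even that worst fix is only 0.2% of the distance between your valleys, so it couldn't put a cow in the wrong one.

Better than 99% fix success on all twelve is excellent. Expect somewhat more scatter and a few more missed fixes once they're on elk in timber and steep country, but you'll still have plenty to assign winter range.

Go ahead and deploy them. Just note the date and time each one goes on, so the fence post fixes don't end up in a cow's track.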